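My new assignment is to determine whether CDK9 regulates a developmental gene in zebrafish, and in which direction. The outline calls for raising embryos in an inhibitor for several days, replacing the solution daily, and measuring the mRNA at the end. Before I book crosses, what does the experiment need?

The main thing missing is an early sample. In whole larvae kept in 3 µM flavopiridol from 24 hours post fertilisation, polymerase II Ser2 phosphorylation falls and then returns to normal by 96 hours, daily replacement notwithstanding. Meanwhile gata4 turns from low to high. My choice of harvest day could decide the sign of my answer.

Could I just add a blot at the end? No, because in colon cancer cells on CDK2/9 inhibitors, MCL1 mRNA rebounds inside a day with phospho-Ser2 still down. I need both measurements at both times for my own gene, drug and dose.

1. I'll collect sibling pools for RNA and protein within the first few hours and at the end. Waiting until the next morning could already be too late.
2. Each collection gets vehicle controls of the same age, since development itself changes expression.
3. I'll blot phospho-Ser2, with total polymerase II if I can, and validate my RNA reference, since the drug can lower housekeeping messages.
4. I'll briefly dose previously untreated larvae at each sampling age to confirm that the concentration works. Older fish might take up less or clear it faster.
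5. If phosphorylation never falls, I'll stop and establish inhibition. If it stays equally low and the mRNA change holds, I'll use the final sample.
6. If phosphorylation recovers, or the mRNA change shrinks, inverts or shows up only at the end, I'll call that a response to long treatment and leave the cause open.
7. Where the samples conflict, my working answer for direction will come from the earliest one with confirmed inhibition.
8. Since these drugs hit other kinases, I'll test that answer genetically and quantify the remaining Cdk9 protein. An unchanged transcript after a feeble knockdown would settle nothing.

I'll book enough crosses for both collections and the dose checks, and keep the afternoon of dosing day free.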